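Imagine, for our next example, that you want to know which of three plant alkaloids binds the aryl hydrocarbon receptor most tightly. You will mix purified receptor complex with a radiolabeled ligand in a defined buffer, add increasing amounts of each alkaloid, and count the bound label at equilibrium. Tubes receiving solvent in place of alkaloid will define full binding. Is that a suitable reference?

These counts come from label occupying the receptor. Reporter signals come from living cells, and there you would question the reference. One HepG2 line glows roughly 200–300 times brighter in dark-stored, serum-free DMEM than in PBS, with FBS dimming it unpredictably. That is why four-hour reporter exposures belong in PBS or pure adult human serum, with rankings cross-checked in another fluid and by CYP1A1 mRNA.

Our tubes, however, contain neither medium nor cells. So keep the solvent reference, subtract nonspecific binding, and fit your competition curves as usual.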